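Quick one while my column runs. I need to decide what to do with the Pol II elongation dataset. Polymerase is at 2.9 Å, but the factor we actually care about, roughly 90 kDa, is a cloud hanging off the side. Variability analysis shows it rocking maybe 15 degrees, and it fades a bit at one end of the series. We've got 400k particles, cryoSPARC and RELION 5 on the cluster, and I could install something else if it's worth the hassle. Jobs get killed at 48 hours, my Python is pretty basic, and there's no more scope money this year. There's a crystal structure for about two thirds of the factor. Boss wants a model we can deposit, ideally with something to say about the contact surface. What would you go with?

I'd go with focused classification, then local refinement, all in cryoSPARC. A 15 degree rock is manageable, but the fading could mean partial occupancy, so sort that out first.

- Run 3D classification without alignment, with a generous soft mask around the factor, six to eight classes and an 8 Å filter. Check weak classes at low contour before discarding them, since the factor may just have moved.
- Locally refine the occupied classes, masking the factor plus the polymerase it touches, because 90 kDa alone is marginal. Put the fulcrum at the contact and use priors of about 7 degrees and 4 Å.
- Dock the crystal structure, use AlphaFold for the remainder where there's density, and refine with reference restraints. Deposit the consensus and focused maps with the model.

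If it stays blurry, try RELION classification without alignment (T around 20), then refinement with Blush. I'd try 3D Flex only after that, on occupied particles. Binning to about 2 Å/pixel for classification should keep jobs well inside 48 hours.

The contact probably moves least, so you may see side chains there even if the far end stays at 6 Å. Describe specific interactions only where you see them, and otherwise report the contact patch.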